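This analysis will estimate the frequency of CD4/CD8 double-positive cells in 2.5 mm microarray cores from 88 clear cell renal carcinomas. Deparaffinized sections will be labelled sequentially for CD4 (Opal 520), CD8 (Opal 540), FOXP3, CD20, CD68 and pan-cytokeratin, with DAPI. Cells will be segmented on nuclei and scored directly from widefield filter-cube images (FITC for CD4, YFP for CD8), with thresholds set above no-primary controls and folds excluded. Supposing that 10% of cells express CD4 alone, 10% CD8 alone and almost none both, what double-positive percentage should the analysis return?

The expected value near zero depends on each channel reporting only its own marker. Opal 520 and Opal 540 have emission peaks only about 10–20 nm apart, and FITC and YFP cubes overlap substantially in both excitation and emission. Each dye will therefore appear in the other channel, probably at tens of percent of its own signal.

Thresholds from no-primary controls do not cancel this error. Those controls contain autofluorescence and nonspecific background but lack the bright, tyramide-deposited dye responsible for spillover. A strongly stained single-positive cell needs only a small fraction of its signal to cross such a threshold. Nuclear segmentation can also assign a neighbour's membrane to the wrong cell, but this affects only touching cells and should contribute less.

The analysis will probably return roughly 10–20% of all cells as double-positive, despite a true value near zero. It would be about 10% if spillover crossed the threshold in one direction, and would approach 20% if it did so in both. A valid estimate requires multispectral acquisition and unmixing against single-stained and unstained sections, or moving CD8 to a well-separated fluorophore, with single-stained controls confirming that false double-positives have disappeared.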